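When does "no change" deserve to be believed? Kidney cells without the signalling protein Rac1 overactivate the contraction regulator RhoA shortly before dividing. An extract of an ordinary culture can nevertheless look normal, because most of its cells are at other stages. Synchronizing the cells exposes the excess.

Similarly, stimulated worm neurons can lose a fluorescent peptide while the cells that scavenge it gain no visible signal, probably because other neurons supply it constantly and the scavengers digest it. In the cultures, and probably in the worms, one contributor's response is lost among the others.

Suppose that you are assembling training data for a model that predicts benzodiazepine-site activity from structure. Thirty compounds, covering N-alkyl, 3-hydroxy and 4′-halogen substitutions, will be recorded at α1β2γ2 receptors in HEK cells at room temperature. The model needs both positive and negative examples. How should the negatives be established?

A receptor current, like the extract or the scavenger signal, has more than one contributor. The benzodiazepine site stands where the responsive cells did, but its potentiation may be actively offset by inhibition elsewhere. This probably flattens the curves of some 4′-halogenated compounds, and labelling them negative would teach the model that the substitution abolishes site activity. Because the contributors share a cell, isolate them pharmacologically.

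1. Set GABA near EC10, and verify that 3 µM flumazenil eliminates diazepam potentiation.
2. Test every apparently inactive compound at 1–3000 nM, with and without pre-applied flumazenil, in at least four independent experiments.
3. Correct against time-matched controls, and normalize the flumazenil curve to GABA plus flumazenil.
4. Label a compound negative for modulation only if both curves are flat. If only the flumazenil curve falls below 1, flag probable opposing actions.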